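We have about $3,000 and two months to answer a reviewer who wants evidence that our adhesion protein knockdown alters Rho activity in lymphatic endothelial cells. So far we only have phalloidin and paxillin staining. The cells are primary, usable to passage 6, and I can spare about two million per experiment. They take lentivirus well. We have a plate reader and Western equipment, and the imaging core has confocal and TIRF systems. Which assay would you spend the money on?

I would spend it first on TIRF imaging of dT-2xrGBD, a sensor that moves to the membrane by binding endogenous active Rho. In primary endothelial cells, an adhesion-associated regulator can change Rho at the basal membrane without shifting the total, so lysates, and probably whole-cell FRET, risk a false negative. Your protein may act locally or globally, so run a colorimetric RhoA G-LISA alongside. It needs only 10 to 50 µg of protein per well, whereas a pull-down's several hundred would consume your cells. Allow roughly $1,000 to $1,500 for the kit, subject to a quote, and the rest for microscope time, lentiviral sensor and antibodies.

Compare a nontargeting control with two independent shRNAs, before and after thrombin at 1 U/mL. Match passage, coating and confluence to your staining experiments, and reduce serum for three to four hours, since primary endothelial cells often tolerate overnight starvation badly. Run at least three independent transductions, ideally including a second donor. Order the sensor now, and use three weeks for virus and a pilot to check responses, lysate yield and sample size, four for replicates, and one in reserve.

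Keep sensor expression low, and image with focus lock every 10 seconds, for 3 minutes before thrombin and 12 after. Divide each cell's background-subtracted footprint intensity by its prestimulus mean, and compare at two minutes. Include vehicle and an inert membrane marker, because contraction also changes the signal. This measures the response, without distinguishing Rho isoforms or resting levels.

For the G-LISA, use six wells of a six-well plate, harvested at baseline or two minutes and assayed in duplicate. Lyse each in about 100 µL of ice-cold buffer, clarify briefly, and snap-freeze within ten minutes, keeping a little aside for protein measurement. Equalize to about 0.5 mg/mL, and wash the plate by firm flicking and tapping. A clear difference here answers the reviewer by itself.

Blot for total RhoA and knockdown, and support resting differences by staining for phospho-cofilin and phospho-MLC, though the latter may not shift. If your phenotype is more stress fibers and larger adhesions, reversal by 10 µM Y-27632 would tie it to ROCK signaling.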